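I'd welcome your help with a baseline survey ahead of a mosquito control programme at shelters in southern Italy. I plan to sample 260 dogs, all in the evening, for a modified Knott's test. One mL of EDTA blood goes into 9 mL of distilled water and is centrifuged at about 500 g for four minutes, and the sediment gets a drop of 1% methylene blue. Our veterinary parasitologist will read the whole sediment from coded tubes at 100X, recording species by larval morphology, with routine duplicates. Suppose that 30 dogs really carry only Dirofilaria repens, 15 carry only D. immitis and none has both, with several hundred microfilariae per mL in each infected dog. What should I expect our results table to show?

Knott's test lyses the red cells and concentrates the microfilariae from a full millilitre of blood into a small sediment. Distilled water does the lysis well, and the larvae remain intact for staining and reading. At several hundred per mL, even substantial losses during decanting would leave plenty to see in every infected dog. Evening sampling also suits both species, whose circulating numbers tend to rise later in the day.

Species identification rests on several features together. D. immitis is shorter, roughly 290–330 μm, with a tapered head and a usually straight tail. D. repens is roughly 350–385 μm, with a blunt head and often a hooked tail. Exact lengths vary with preparation, but the contrast remains.

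The error worth considering is that a few atypical larvae could make a single infection look mixed. For that to alter your table, the reader would have to accept an odd or distorted specimen as a second species against a background of hundreds of consistent ones. A veterinary parasitologist can compare size, head and tail across many larvae, and a true mixture would show two distinct forms. With these species, these counts and duplicate readings, false mixed infections should be rare or absent.

Assuming the other dogs carry no microfilariae, your table should match or come very close to this one.

| Result | Dogs | Share of 260 |
|---|---|---|
| D. repens only | 30 | 11.5% |
| D. immitis only | 15 | 5.8% |
| Both species | 0 | 0% |
| No microfilariae | 215 | 82.7% |

That gives 45 positive dogs and a baseline microfilaraemia prevalence of 17.3%, with D. repens twice as common as D. immitis.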